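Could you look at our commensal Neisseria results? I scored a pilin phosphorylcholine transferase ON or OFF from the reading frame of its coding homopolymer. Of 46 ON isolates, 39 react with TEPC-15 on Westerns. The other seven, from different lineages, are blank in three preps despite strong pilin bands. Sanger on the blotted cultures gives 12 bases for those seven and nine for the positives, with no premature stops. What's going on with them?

My best bet is that the tract length itself matters. Nine and 12 bases are both in frame, but 12 adds an amino acid (glycine, if it reads as poly-G), and even one extra residue can inactivate or destabilise an enzyme. A perfect split across different lineages points that way, although it doesn't prove it. Record frame and function separately, and score the seven as "in frame, ChoP not detected", outside your ON count. Leave any other in-frame length unresolved until you have blotted several isolates carrying it.

Next is a linked difference. Neisseria exchange DNA freely, so unrelated isolates could share a defective allele, or one that transfers phosphoethanolamine, which TEPC-15 won't detect. Align the whole gene and promoter from all 46. If the 12-base tracts sit in otherwise different alleles, especially ones with close nine-base relatives, the tract is the stronger suspect. Compare pilin sequences and glycosylation genes too, since a lost acceptor serine could also give a blank, as could a masked epitope, though that is less likely on a denaturing blot.

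Slippage is less likely. Longer tracts switch faster and stutter in Sanger, but a mixed culture should usually give some signal. Check both strands for mixed peaks after the tract.

The quickest experiment is a TEPC-15 colony blot of a few thousand colonies from two or three negatives, alongside a positive. Sequence any reactive colonies and confirm them by Western. Positives that have contracted to nine would strongly implicate length, while positives still at 12 suggest a mixed population or another switching locus. Finding none is inconclusive, since a three-base change may be rare.

The decisive test is to swap nine for 12 in a transformable positive, and 12 for nine in a negative. Encode the repeat with synonymous codons that interrupt the run, so it cannot slip, and include a knockout control. A tag, checked for activity in the nine-base version, will distinguish missing protein from inactive protein.

If the swaps change nothing, run intact mass on purified pilin. Phosphorylcholine adds 165 Da and phosphoethanolamine adds 123 Da, so you can separate an unmodified pilin from one the antibody misses.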